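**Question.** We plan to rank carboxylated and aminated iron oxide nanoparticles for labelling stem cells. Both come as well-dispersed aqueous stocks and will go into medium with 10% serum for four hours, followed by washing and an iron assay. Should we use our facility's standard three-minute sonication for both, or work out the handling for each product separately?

**Best answer.** You would be passing two different products through a setting inherited from other work. Such defaults reward whichever candidate they happen to fit. Microbiologists meet this with Candida: in a medium selected for the host cells, the reference yeast makes damaging filaments, while many patient isolates scarcely do and get wrongly scored as harmless.

Your carboxylated particles could similarly make the protocol look sound while the aminated ones clump. Clumps might settle and survive washing, inflating the iron reading, or enter cells less readily. Either way, you could buy the wrong label.

For iron oxide this needs testing, but there is a precedent. Aminated polystyrene beads in serum-containing medium can be aggregated by the very sonication that suits plain and carboxylated beads. With only vortexing they start mostly single, even at a zeta potential close to zero, so clumps needn't be the medium's fault.

Take your second option. Divide each dilution, vortex half, sonicate half, and size both immediately by light scattering alongside particle-free medium. Skip sonication wherever it alone adds larger peaks. Aim for comparably narrow distributions even if the treatments differ, dose promptly, and size them again at four hours.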